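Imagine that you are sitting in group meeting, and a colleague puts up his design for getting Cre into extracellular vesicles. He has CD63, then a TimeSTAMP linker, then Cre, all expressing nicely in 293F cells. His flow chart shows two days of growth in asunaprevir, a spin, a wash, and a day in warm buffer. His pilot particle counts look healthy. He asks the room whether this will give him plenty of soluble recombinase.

Look at where the asunaprevir sits on that chart. It is present while the vesicles form, and such vesicles keep nearly all their Cre tethered, even after washing and days of warmth. Tell him to grow the cells without it. The protease seems sluggish enough that some Cre gets aboard before being cut loose. He should also drop the warm incubation, because what he isolates is what he gets. The evidence is narrow, so have him compare free Cre per particle by blot. For more, he could try a DnaB mini-intein linker.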